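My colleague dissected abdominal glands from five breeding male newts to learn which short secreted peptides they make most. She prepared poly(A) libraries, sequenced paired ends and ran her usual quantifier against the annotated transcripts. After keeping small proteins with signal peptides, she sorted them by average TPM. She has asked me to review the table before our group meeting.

Sorting by TPM is where nearly everyone would begin, but it credits a peptide with reads from anywhere on its transcript. Some of these genes have most of their reads in a long 3′ untranslated region (UTR) and little coding RNA. Length normalisation cannot repair such uneven coverage, so her leader could be a minor product.

I would ask her to make spliced genome alignments and verify each candidate's coding boundaries. She should count aligned bases from start to stop codon, counting overlapping mates once and sharing multimappers fractionally, then divide by coding length. Dividing that depth by the total for all coding genes and multiplying by a million gives a value to average across the newts.

Next she should plot coverage for the leaders and any sharp movers, checking that the mature peptide region has reads. Wherever UTR reads explain a disagreement, the coding rank should prevail. This correction is reasoned from limited evidence, so mass spectrometry of the secretion would be a valuable check.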